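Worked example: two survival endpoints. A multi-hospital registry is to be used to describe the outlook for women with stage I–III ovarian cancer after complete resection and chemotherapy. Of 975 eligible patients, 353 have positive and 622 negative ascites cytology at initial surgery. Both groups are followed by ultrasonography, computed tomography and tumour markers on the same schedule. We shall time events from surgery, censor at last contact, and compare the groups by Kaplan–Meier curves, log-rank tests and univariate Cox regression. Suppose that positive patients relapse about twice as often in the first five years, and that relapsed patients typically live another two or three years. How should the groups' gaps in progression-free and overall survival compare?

Progression-free survival ends at relapse or death, whereas overall survival ends only at death. With two or three years typically separating those events, the survival curves should follow the relapse curves after a delay.

The groups were not randomised, and positive cytology may accompany higher stage, serous histology and more ascites. These could explain much or even all of the association, and cytology itself contributes to substaging in stage I. However, the aim is to describe outlook, and positive patients fare worse whichever feature is responsible. Adjustment would be needed to claim independent prognostic value, but its absence does not upset this comparison.

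The clinical steps also do more than their intended jobs. Fluid collection and slide preparation can miss sparse tumour cells, but that misclassification is already reflected in the stated relapse difference. Ultrasonography, tomography and markers set the recorded date of relapse, yet the shared schedule shifts it similarly in both groups, by months at most. Requiring resection and chemotherapy excludes some early deaths, slightly flattering both curves when timed from surgery. None of this is likely to change the ordering.

Treatment after relapse and censoring at last contact matter more, because many relapsed women will still be alive at analysis. As a rough illustration, five-year relapse risks of 50% and 25% give a progression-free gap of 25 points. With constant hazards and death about two and a half years later, five-year mortality would be about 29% and 13%, a gap of 16 points. Earlier relapses would bring the two gaps closer.

Positive patients should therefore do worse on both endpoints, with the progression-free gap opening earlier and being larger over the first five years. Its hazard ratio should be roughly two or a little more. The overall survival hazard ratio may be similar or somewhat smaller, with a wider confidence interval and usually a weaker log-rank result because there are fewer events.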